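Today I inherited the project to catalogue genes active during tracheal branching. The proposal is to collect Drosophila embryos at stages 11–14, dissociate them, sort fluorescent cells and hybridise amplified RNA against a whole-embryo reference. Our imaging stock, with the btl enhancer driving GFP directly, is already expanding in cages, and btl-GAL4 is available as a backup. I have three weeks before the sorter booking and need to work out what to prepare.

The choice of label matters most, and I should change it. At the microscope I recognise branches and ignore the rest, but a direct btl reporter also lights up midline, amnioserosa, lateral ectoderm and endoderm. All could land in my tube, and a midline control would address just one. I will look for another enhancer or a pair of labels that coincide only in trachea. Either needs validating, and btl-GAL4 remains suspect until I check it too.

First, I will image the exact construct through entire embryos at high gain, covering all four stages, and write down every fluorescent tissue.

Next comes a small sort at several gate stringencies. I will measure sorted-to-embryo qPCR ratios for trachealess, a marker of each additional labelled tissue, such as single-minded for midline, and twist for unlabelled mesoderm.

An exclusive marker should be enriched by roughly p/f, where p is the tracheal share of sorted RNA and f is its share of embryo RNA. If f is 5–10%, a pure sample gives ten- to twentyfold, whereas with btl I should expect nearer twofold. Expression elsewhere and array compression also lower the ratio, so trachealess alone cannot give me purity. Lingering twist would suggest carryover and call for tighter gates. Off-target markers rising as much as trachealess would send me back for another label. How much each cause contributes is unsettled, which makes my pilot necessary.

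After profiling, I will group genes into log2 signal bins about 0.5 wide and tally their in situ patterns as tracheal, ubiquitous, elsewhere or absent, remembering that absence may be a false negative.

If enrichment remains modest, I will write “reporter-positive cells”, rank candidates and locate them by staining. That material could still serve for comparing mutants with controls.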